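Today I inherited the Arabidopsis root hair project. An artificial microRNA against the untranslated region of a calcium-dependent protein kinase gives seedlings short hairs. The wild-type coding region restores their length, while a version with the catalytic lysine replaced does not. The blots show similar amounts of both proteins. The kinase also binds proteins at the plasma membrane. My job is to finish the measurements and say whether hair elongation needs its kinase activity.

Data like these come from removing a protein, supplying an altered copy, and letting the plant reveal whether that copy is good enough. Hair length reflects everything the alteration did. Replacing the lysine stops phosphorylation, but it may also change the protein's shape or its grip on a partner, and a blot reports only how much is there. Measuring more seedlings will not separate those explanations, and mutating a neighboring catalytic residue might just reproduce the side effect.

My main effort should therefore go into switching the enzyme off from a different domain. Calcium activates it through its EF hands, so I will try single substitutions at residues that directly coordinate calcium. I will avoid deleting whole hands, which could disturb the fold. With several calcium sites, one change may leave considerable activity, so the candidates need screening. I will also make a construct without the kinase domain, after checking that it retains the complete partner-binding region.

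Next I will put these into the silenced background and select lines whose expression matches the wild-type and lysine-mutant lines. I will assay each purified variant with and without calcium, and test protein recovered from roots if I can. Each variant then gets a row showing its activity and its hair length.

The rows will not count equally. A truly inactive protein that gives long hairs argues that elongation can proceed without catalysis, whatever the others do. A calcium-site mutant could retain weak or substrate-selective activity, though, so I would check that and try the fragment in a null plant. Short hairs across all the inactive variants would favor a catalytic requirement without establishing it. I would claim disrupted binding only after testing it by co-immunoprecipitation.

Until then, my summary will say that the lysine mutant did not complement and that the role of phosphorylation is open.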